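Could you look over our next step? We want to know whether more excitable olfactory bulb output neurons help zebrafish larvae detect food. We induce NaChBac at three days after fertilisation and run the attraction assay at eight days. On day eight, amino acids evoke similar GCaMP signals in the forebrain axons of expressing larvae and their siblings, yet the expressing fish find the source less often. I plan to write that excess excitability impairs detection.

Establish that these neurons still fire first. In fly Kenyon cells, days of NaChBac can leave axonal calcium normal while nearly eliminating spikes. Whether your cells do likewise needs checking.

On day eight, patch somata in expressing larvae and identically induced, channel-free siblings. Hold near −60 mV, inject one-second steps spanning the range that fires controls, and plot spike rate against current, excluding slow plateaus. A higher curve supports your interpretation, whereas a lower one means suppression. If you cannot patch, average odour-evoked ΔF/F over every cell body, including silent ones.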